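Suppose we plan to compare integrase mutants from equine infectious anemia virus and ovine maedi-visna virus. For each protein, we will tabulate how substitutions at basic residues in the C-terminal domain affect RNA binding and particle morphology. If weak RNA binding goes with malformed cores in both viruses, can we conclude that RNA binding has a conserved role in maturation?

A mutant's phenotype reflects everything it loses. HIV-1 integrase needs overlapping C-terminal regions to bind TAR RNA and host INI1, and K264A/K266A and R269A/K273A weaken both about equally in the isolated domain. Either loss would therefore correlate with the same defect. Retained LEDGF binding cannot separate them, so INI1 needs its own pull-down, beside wild type, W235F (binding) and W235E (nonbinding).

The animal integrases might lose partners too. We will therefore test each domain's known partners and, without selective mutants or independent evidence, claim conservation only for the region's importance.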